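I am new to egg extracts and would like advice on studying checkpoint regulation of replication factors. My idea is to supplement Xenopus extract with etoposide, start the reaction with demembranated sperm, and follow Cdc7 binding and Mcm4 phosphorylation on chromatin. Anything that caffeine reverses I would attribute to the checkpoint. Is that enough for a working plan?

The most useful change is to start with sperm and hold back the etoposide. Incubate at 23 °C until you see decondensed, formed nuclei, usually around 30 minutes, then dose promptly, since replication follows shortly.

In your proposed order, topoisomerase II becomes trapped as it loads onto the sperm chromatin. Nuclear growth suffers and less Cdc7 binds, a loss that caffeine cannot repair. With its usual surplus gone, Cdc7 probably can no longer keep up with checkpoint-recruited protein phosphatase 1. Mcm4 then loses phosphorylation in a caffeine-reversible way, although the checkpoint alone might have changed little.

Not every group sees the same thing, so test this yourself. Dose at 0, 15 and 30 minutes, with vehicle controls and with or without 5 mM caffeine. Collect chromatin 40, 60 and 90 minutes after the sperm went in. Record nuclear size, probe for topoisomerase II, Cdc7, Mcm4 and the phosphatase, and establish that late dosing still induces checkpoint signalling.

If caffeine rescues Mcm4 while Cdc7 stays low, report checkpoint-independent Cdc7 loss and checkpoint-dependent dephosphorylation as two effects.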